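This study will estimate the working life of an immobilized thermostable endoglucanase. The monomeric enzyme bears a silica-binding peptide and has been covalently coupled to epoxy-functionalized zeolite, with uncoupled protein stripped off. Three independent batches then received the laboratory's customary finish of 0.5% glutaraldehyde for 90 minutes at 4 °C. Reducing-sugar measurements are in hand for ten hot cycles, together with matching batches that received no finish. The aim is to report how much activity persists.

The analysis will accept the customary treatment. Weak, cold crosslinking permits leaching when a reversible peptide is the only attachment to bare zeolite, and about 10% glutaraldehyde may then be required. Here the epoxy coupling already bonds each enzyme molecule to its support, so retention does not depend on a protein network.

We will subtract blanks, divide each cycle's activity by that batch's first-cycle value, and report means and standard deviations for finished and unfinished batches. Absolute initial activities will also be compared to reveal any cost of the finish.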